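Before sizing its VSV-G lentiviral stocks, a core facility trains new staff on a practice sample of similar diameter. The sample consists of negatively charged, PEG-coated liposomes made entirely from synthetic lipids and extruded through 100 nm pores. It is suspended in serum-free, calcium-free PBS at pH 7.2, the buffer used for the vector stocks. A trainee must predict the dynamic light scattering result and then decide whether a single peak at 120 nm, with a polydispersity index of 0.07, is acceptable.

Predict a single population slightly larger than the extrusion pores, and accept the result. Extruded vesicles commonly exceed the nominal pore size a little, and the hydrodynamic diameter includes their hydrated coating.

The same buffer would call for a different prediction with purified VSV-G vector. When serum protein is scarce relative to virus, those particles can cluster and give a main peak near 400-500 nm, which added serum disperses. The sticking appears to involve envelope glycans, although that mechanism is not settled. This practice sample contains only synthetic lipids. It has no viral envelope glycoprotein, and its PEG coat keeps the vesicles apart without help from serum.

The trainee should therefore follow the normal procedure. Check that the filtered buffer is clean, enter the correct temperature and viscosity, and collect three readings. Confirm that the correlation curves overlap and decay smoothly, then report the mean diameter and polydispersity index. A value of 0.07 indicates a narrow distribution. Adding serum would only introduce background scattering into a sound measurement.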